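Getting intact RNA out of a worm means breaching its tough cuticle. I read that warming it with detergent and proteinase K can fragment the RNA while leaving yield unchanged, probably because nucleases stay active during slow lysis. Immediate milling in denaturing buffer avoids this.

My other reading concerned catching protein partners on beads. Over hours in cold lysate, a shortened protein can be degraded, possibly by the proteasome, while the full-length version survives. It then looks like a poor binder. In both cases destruction continues during handling, and in the second it is selective.

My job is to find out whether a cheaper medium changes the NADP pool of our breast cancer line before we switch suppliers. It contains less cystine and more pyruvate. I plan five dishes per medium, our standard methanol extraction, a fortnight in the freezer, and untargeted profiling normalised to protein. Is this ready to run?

My extraction could be the slow lysis, and my two media the two proteins. NADP+ and NADPH probably break down and interconvert under generic handling. Less cystine could mean less glutathione, so the two sets of extracts may age differently. I can't predict which would suffer more, and might record a gain where the cheaper medium causes a loss.

It isn't ready, because replicated untargeted data can still reverse an NADP comparison. I'll use the panel to check related metabolites and grow separate dishes for the cofactors. These get cold 40:40:20 acetonitrile:methanol:water with 0.1 M formic acid immediately after the medium comes off. Unlike the worm buffer, this protection is itself damaging, so I'll neutralise after three minutes on ice. Targeted LC-MS follows that day. I'll also spike each form separately into spare extractions from both media, and accept a difference only if it far exceeds any difference in recovery.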